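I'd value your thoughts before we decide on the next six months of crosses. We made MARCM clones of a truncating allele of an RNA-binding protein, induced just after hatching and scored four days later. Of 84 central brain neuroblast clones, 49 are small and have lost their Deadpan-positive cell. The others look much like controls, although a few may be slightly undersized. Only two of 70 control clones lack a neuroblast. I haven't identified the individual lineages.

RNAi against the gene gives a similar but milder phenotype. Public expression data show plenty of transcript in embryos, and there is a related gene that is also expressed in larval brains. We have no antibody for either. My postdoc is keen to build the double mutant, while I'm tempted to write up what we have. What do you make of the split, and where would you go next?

I'd hold off on both the double mutant and the paper, and spend about two months explaining the split. Neuroblast loss in 58% of clones against 3% of controls is convincing, but the survivors aren't yet evidence of redundancy.

First check that they are mutant. Central brain neuroblasts can silence tub-GAL80 without recombination, giving green lineages that remain heterozygous. Rates vary, so count neuroblast clones per lobe, including empty lobes, in siblings without heat shock and ideally in shocked larvae lacking FLP. Divide by your induced rate to estimate the false fraction. Near 40% could explain the whole split, while 20% would explain half the survivors. Without an antibody, verify individual clones by loss of a GAL4-independent marker, such as ubi-RFP, distal to the FRT on the GAL80 arm.

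For truly mutant survivors, my first suspect is perdurance. Each mutant neuroblast inherits RNA and protein from its heterozygous precursor, and the embryonic expression suggests there could be plenty at hatching. Neuroblasts would then fail as they run out, which fits the slightly undersized survivors. Induce as before and score at 48, 72 and 96 hours, aiming for 50 clones from at least ten brains per genotype and time, with cell counts and an EdU pulse. Steadily rising loss and slowing survivors would favour perdurance. Avoid extending into pupae, when most neuroblasts disappear normally.

A close second is that only some lineages need the gene, which, like false clones, predicts an early plateau with healthy survivors. In the same experiment, separate type I from type II using Asense, and identify mushroom body and other recognisable lineages by their tracts. Consistent outcomes within each lineage would support this, while mixed outcomes among verified mutants point to timing or residual function.

The truncation may also retain activity, so check whether it spares the RNA-binding domains and try a null if available. Start a rescue now as well. The RNAi makes a linked mutation unlikely, but reviewers will want rescue or a second allele.

Meanwhile, find out where the neuroblasts go. Cleaved Dcp-1 and rescue by p35 would indicate apoptosis, whereas shrinkage with nuclear Prospero suggests premature differentiation. Look at the earlier times, while the cells are still there.

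Your postdoc can test the related gene cheaply by expressing its RNAi in mutant and control clones. If it selectively eliminates the verified mutant survivors, build the double, bearing in mind that a negative could reflect poor knockdown. Otherwise, the time course, rescue and cell fate make a good paper even with incomplete penetrance.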